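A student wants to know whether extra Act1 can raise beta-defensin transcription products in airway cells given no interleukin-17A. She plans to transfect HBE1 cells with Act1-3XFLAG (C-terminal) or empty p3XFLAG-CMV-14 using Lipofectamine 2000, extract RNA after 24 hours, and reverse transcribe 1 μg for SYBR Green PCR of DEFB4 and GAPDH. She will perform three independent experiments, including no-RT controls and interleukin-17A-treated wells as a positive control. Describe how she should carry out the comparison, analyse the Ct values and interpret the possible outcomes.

Let's first see whether we have enough template. One microgram of RNA represents roughly 50,000–100,000 cells, so a twentieth of the cDNA samples a few thousand. At an illustrative 0.01 DEFB4 transcripts per cell, we get tens of copies and a Ct in the low to middle thirties, against roughly 17–20 for GAPDH. The baseline may thus be near the detection limit. That could blur the fold change, but would not hide a strong induction.

Next, we only transfect some cells. If 20% take up plasmid and each induces tenfold, the well rises 2.8-fold, or about 1.5 cycles, which is measurable. Expression begins within hours, so 24 hours leaves time for transcripts to accumulate.

Could the tag be responsible? It adds roughly 3 kDa to a protein of over 60 kDa. It might weaken an interaction, but creating DEFB4-inducing activity of its own is far less likely than Act1 engaging its usual TRAF6 and NF-κB pathway. It mainly qualifies a negative result and is no reason to change the design.

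So we transfect matched wells with equal DNA and lipid, add interleukin-17A only to the positive controls, ideally also given empty vector, and confirm expression by FLAG blot. We check for single melt peaks, similar amplification efficiencies, steady GAPDH, and no-RT wells that are blank or at least five cycles later. We average technical replicates, calculate ΔCt as DEFB4 minus GAPDH, and subtract the same experiment's empty-vector ΔCt to get ΔΔCt. Fold change is 2^(−ΔΔCt), with statistics on the three paired ΔCt values. If the baseline is undetectable, we report a lower bound.

A consistent increase means extra Act1 raises DEFB4 mRNA without added interleukin-17A, through transcription, stability or both. No increase, with Act1 expressed and the positive control working, means this construct was insufficient under these conditions. A reproducible decrease suggests suppression, provided the cells are healthy. If neither Act1 nor the positive control responds, the experiment is uninformative.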